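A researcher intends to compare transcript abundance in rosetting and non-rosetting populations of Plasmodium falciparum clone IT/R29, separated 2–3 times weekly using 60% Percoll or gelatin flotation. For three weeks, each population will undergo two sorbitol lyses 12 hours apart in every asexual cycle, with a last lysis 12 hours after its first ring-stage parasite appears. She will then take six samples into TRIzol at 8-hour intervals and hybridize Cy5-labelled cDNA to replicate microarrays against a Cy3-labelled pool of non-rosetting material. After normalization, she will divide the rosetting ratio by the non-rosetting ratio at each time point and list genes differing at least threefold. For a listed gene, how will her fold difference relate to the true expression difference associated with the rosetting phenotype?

Common-reference arrays work most simply on populations in a steady state, whose transcripts match the probes. Blood-stage P. falciparum is far from steady, since much of its transcriptome rises and falls over about 48 hours, so I would first ask whether an age difference could pass for a rosetting effect. As a rough estimate, a gene cycling smoothly over a tenfold to thirtyfold range needs an offset of five to seven hours to appear threefold different, even on its steepest slope. Here both populations are the same clone, repeatedly synchronized, and each has its final lysis timed from its own first rings. That sets both to about 0–12 hours after invasion. A residual offset of an hour or two would give up to roughly 1.6-fold, although an abruptly switched gene could show more. Her time course would expose such a gene as a shifted curve, usually with the difference reversing between its rise and fall.

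The other assumption is that each probe gives a specific, measurable signal. The Cy3 pool cancels when she divides the ratios, so its non-rosetting origin introduces no general bias. Values become imprecise when a transcript is near background in the non-rosetting material, but a strong increase will still look strong. Core genes are well conserved between strains, whereas var, rif and stevor genes need probes matching IT sequences. An array based only on 3D7 would chiefly omit those genes, and any hits in these families would need their identity checked.

For a listed gene with a matching probe, her fold difference should therefore be a fair estimate of the real difference between the populations, correct in direction and approximate in size, with stage mismatch an unlikely explanation. The largest changes, as expected for the rosetting var gene, may be understated because of limited array range and imperfectly pure populations, so RT-qPCR would size those better.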